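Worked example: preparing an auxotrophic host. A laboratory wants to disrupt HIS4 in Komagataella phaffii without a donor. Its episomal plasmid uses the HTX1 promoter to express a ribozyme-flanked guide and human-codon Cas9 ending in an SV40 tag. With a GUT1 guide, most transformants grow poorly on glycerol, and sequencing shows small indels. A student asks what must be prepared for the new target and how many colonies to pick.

The fraction of edited colonies depends on how well a particular nuclease, coding sequence and nuclear localization signal work together. This causes trouble when MAD7 is placed in a design made for Cas9. In K. phaffii, human-codon MAD7 with SV40 usually edits very little, and the remedy is the host's Set7 signal on a coding sequence validated with it.

Here the nuclease is Cas9, which SV40 serves well, and the GUT1 result confirms that the cassette works. The student should keep it unchanged and replace only the guide.

Choose two or three targets early in HIS4, each beside an NGG PAM, and clone the guides separately. Transform, and recover colonies on selective medium containing histidine. Replica plate onto minimal medium with and without histidine, then sequence those that require it. Finally, grow a confirmed mutant without selection to lose the plasmid.

The chance of finding a mutant among n colonies is 1 − (1 − p)^n, where p is the edited fraction. Even if p is only 0.3, twelve colonies give about 99%.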